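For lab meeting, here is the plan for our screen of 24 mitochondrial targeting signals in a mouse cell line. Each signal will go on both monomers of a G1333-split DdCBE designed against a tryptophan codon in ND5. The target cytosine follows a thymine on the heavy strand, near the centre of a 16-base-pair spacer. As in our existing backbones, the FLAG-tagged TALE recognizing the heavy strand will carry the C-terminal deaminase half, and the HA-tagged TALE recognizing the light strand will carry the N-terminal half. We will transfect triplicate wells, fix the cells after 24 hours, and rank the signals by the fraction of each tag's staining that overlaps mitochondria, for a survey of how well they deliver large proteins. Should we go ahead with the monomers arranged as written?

The arrangement would matter most if we were measuring editing, since the placement of the two deaminase halves can influence which cytosines are deaminated and how efficiently. Our target has the preferred preceding thymine and sits near the middle of the spacer, but that doesn't guarantee we have the better orientation. What we are scoring, though, is where each tagged protein ends up. Each monomer is imported separately, before it meets DNA or its partner, so even a pair that edited poorly could report delivery perfectly well.

Could successful editing spoil the measurement instead? Converting that tryptophan codon to a stop could eventually impair complex I and weaken the membrane potential that drives import, penalizing our best signals. But that would require a large share of the mitochondrial genomes to be edited and existing ND5 protein to turn over. With fixation only 24 hours after transfection, there is little time for either.

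We might also wonder about the two cargoes behaving differently. The deaminase halves differ in size, the TALEs differ, and the FLAG and HA antibodies will have different backgrounds. We therefore couldn't attribute a difference between tags to any one component. However, every signal goes on the same two cargoes, so the ranking within each tag remains a fair comparison. Swapping the halves would just give us another two large cargoes, at the cost of recloning.

Finally, overlap with mitochondria cannot distinguish protein in the matrix from protein held at the surface. That limits our conclusion to mitochondrial localization, but it applies equally to either arrangement.

So yes, we should go ahead with the monomers as written. I expect the screen to separate well-targeted from poorly targeted constructs, and I am very confident that reversing the halves would not make it more informative.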